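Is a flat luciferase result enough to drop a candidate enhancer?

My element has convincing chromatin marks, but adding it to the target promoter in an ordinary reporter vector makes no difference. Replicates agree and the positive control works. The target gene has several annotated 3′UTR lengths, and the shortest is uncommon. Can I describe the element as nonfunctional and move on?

The standard promoter-plus-enhancer comparison misses one way of increasing expression. Most vectors carry the SV40 late polyadenylation signal, where processing is close to its ceiling. An element that improves cleavage at an inefficient site has nothing to improve there. For now, say that transcriptional enhancement was not detected and processing was not examined.

To examine it, remake both plasmids, keeping the native promoter and substituting around 100 bp of the gene's proximal polyadenylation region for the whole SV40 signal. Include the processing elements on either side. Transfect all four equimolarly, normalize, and calculate the enhancer's fold effect for each ending:

Processing effect = proximal-site fold effect / SV40 fold effect.

Show both fold effects too, because a shrinking denominator can mimic a gain. If proximal output rises, look for less read-through and rule out changes in RNA half-life or start site.

Finally, disrupt the element in the genome and quantify isoforms plus total mRNA, including when its transcription factors are active. This behavior is documented in very few settings, so your element may still prove negative.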